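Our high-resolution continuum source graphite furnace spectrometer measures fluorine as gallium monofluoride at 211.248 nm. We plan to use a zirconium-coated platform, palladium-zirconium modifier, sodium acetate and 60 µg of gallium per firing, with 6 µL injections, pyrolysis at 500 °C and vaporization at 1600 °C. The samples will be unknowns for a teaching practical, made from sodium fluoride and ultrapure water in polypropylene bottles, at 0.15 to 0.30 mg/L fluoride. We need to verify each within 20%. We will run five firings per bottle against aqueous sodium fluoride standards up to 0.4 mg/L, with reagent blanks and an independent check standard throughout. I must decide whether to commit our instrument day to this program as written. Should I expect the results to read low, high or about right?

A 6 µL injection at 0.15 to 0.30 mg/L delivers 0.9 to 1.8 ng of fluorine, comfortably above the picogram-range detection limits of gallium monofluoride absorption. Before that, the fluoride has little opportunity to disappear. Dilute sodium fluoride keeps well in polypropylene, and ultrapure water supplies essentially no calcium or aluminium to tie it up.

During drying and pyrolysis, some could escape as hydrogen fluoride, particularly if the gallium reagent is acidic. Sodium acetate helps retain it, and 500 °C is a mild pyrolysis temperature with these modifiers. More decisively, your standards are the same salt in the same solvent at similar concentrations. Even if a fifth were lost, the calibration slope would fall by a fifth too, leaving the calculated concentrations unchanged.

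At vaporization, the fluorine needs enough gallium to form the molecule. Your 60 µg is about 860 nanomoles, while the top standard contains about 0.13 nanomoles of fluorine, an excess of nearly seven thousandfold. The samples bring no appreciable chloride to compete for it, so formation efficiency should match between bottles and standards. Your highest unknown also sits below the top standard, so any curvature in response would be visible within the calibration.

Extra fluorine could arrive with the reagents or linger from an earlier firing. The reagent contribution is the same each time and appears in your blanks. Carryover has little leverage across such a narrow range: even 2% from the top standard would add only 0.008 mg/L, around 5% of your weakest sample, and mainly to the first of five firings. Your tolerance there is 0.03 mg/L, and the repeated blanks and independent check would expose a shifting baseline or sensitivity.

You should expect the results to read about right, and I am confident that agreement within 20% is a realistic target for these solutions. Commit the instrument day to the program as written.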